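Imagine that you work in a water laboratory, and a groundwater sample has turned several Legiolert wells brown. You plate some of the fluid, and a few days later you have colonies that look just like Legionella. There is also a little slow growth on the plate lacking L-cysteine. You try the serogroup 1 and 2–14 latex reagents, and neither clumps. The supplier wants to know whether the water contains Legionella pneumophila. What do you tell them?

Most people would restreak onto fresh cysteine-free agar to exclude nutrient carryover, see growth again, and declare a false positive. It feels safe because the latex agrees. But some environmental L. pneumophila have both traits: they keep growing thinly without cysteine, and the latex does not recognize them. The two tests can fail on the very same organism.

So your first move, and the one that matters most, is to write "presumptive L. pneumophila, identification pending." Without a species-level test, that is where the report stays.

Next, ask what the organism is. The quickest route starts from the well itself. Centrifuge 1 mL at 13,000 × g for two minutes, resuspend in 200 µL of water, and give it ten minutes at 95°C. One microliter goes into a 10 µL qPCR for the mip gene. Your other route, also useful when results conflict, is MALDI-MS on a colony or a washed, extracted pellet. Run two spots and require at least one to score above 2.00. If the instrument offers no identification, the question remains open.

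When either route identifies L. pneumophila, you report it as confirmed, oddities included. With mip present and the serogroup 1 marker srkA absent, you add "non-serogroup 1." Above an action level, look for both methods to agree. Check your latex positives as well, because clumping can mislead too.

What if the well does not confirm? Try the other positive wells and dilution trays, since competitors may obscure Legionella at larger volumes. Only when those fail do you say "false positive," ideally naming the responsible organism by MALDI-MS.

Finally, keep the limits in mind. Our knowledge comes from one region's groundwater, so track your own atypical isolates. The pattern is not proof, and qPCR does not demonstrate living cells. If a prescribed method requires cysteine dependence, report that finding beside the identification.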